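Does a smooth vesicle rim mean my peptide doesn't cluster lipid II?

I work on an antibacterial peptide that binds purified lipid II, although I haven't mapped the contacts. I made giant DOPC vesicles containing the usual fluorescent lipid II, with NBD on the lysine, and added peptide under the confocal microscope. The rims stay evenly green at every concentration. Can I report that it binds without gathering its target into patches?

Not yet. Your dye sits on the pentapeptide stem. If your peptide engages that stem, the dye may prevent binding or assembly, leaving smooth rims even though native lipid II would cluster.

Move the dye to the far (omega) end of the undecaprenyl tail. Phosphorylate omega-azido undecaprenol and convert it to azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. Attach NBD-alkyne by copper-catalysed click chemistry, purify on DEAE cellulose and quantify by phosphate assay.

Electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose. Add them to peptide in 300 mM glucose on BSA-coated slides, excite at 488 nm and look for patches that untreated vesicles lack.

Whatever you see, check it without dye. Use atomic force microscopy on supported bilayers containing 1 mol% native lipid II, alongside bilayers containing none. Compare binding to labelled and native lipid II too, remembering that binding can survive when assembly fails.

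Evidence for this interference is limited, and a tail dye could disturb a peptide that grips the tail, so these checks matter.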